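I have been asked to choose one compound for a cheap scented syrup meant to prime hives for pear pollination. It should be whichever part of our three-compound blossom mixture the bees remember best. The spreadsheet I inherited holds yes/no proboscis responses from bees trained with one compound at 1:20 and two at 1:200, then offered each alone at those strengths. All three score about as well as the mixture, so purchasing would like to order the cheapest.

I can't call this a tie yet. A strong puff can draw out the proboscis even when the memory is faint, so these scores may all be at ceiling. Putting everything at 1:200 could leave the same problem. I'll train fresh bees and add tests of all three at 1:2000, ten times weaker than our lowest training level, after checking that other bees can learn and distinguish them there. That factor is thinly supported, so I'll pilot it. If one compound still keeps pace with the mixture while the others fade, it becomes my syrup candidate.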